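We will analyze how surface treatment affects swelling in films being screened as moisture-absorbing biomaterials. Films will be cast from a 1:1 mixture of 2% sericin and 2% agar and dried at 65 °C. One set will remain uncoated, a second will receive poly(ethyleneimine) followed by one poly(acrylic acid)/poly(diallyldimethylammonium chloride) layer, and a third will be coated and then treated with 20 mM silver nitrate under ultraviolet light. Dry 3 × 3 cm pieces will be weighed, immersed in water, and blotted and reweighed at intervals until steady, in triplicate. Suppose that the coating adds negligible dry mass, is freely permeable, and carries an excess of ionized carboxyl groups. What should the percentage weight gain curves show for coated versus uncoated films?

Percentage gain reflects the whole film, which is almost entirely sericin and agar, and a freely permeable coating will not delay water entry. Could using plain water distort the comparison? Ionized carboxyl groups swell most without salt, so water favors the coating. Even so, as a rough illustration, a layer making up 0.1% of the dry mass and holding 20 times its weight adds only two percentage points to a gain of probably several hundred percent. Saline might change absolute uptake, but the coating's contribution would remain tiny. Coated and uncoated curves should therefore rise quickly and level off together, at essentially the same plateau within the scatter from blotting.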